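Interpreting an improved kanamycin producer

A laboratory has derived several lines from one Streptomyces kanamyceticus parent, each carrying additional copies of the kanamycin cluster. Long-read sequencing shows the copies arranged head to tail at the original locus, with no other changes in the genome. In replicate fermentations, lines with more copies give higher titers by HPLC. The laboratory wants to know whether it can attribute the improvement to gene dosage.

Such an attribution needs special care when the extra cluster has been integrated elsewhere, for example at the ΦC31 attachment site. Number and chromosomal context then change together, and a single relocated copy may yield as much as two. Separating the causes requires a strain with the native cluster deleted and one copy at the new site. Findings on relocation are sparse and differ among laboratories, so anyone using that design should check it in their own background.

Here, however, the copies lie in tandem at the original locus. They remain in the same region of the chromosome, and there is no distant site for a relocation control to test.

The ordinary analysis therefore applies. Ferment the independent lines beside the parent, and measure copy number in those same cultures, since tandem arrays can shrink. Plot titer against copy number using all the lines. A reproducible rise supports the conclusion that increased dosage of the amplified region improves kanamycin production, and the laboratory can report it that way.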